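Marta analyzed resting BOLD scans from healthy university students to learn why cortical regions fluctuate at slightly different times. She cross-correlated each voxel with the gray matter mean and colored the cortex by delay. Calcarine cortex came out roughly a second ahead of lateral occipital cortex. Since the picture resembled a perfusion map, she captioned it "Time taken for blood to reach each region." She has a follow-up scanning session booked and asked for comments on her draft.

The caption claims more than the map shows. Arterial arrival in healthy cortex differs by only about half a second, whereas local hemodynamic response timing varies by seconds. A slower response in lateral cortex is the likelier main explanation.

Marta should use her next session to drive visual cortex all at once, with a wide-field reversing checkerboard shown for 6 seconds on and 24 seconds off. Visual neural latencies differ by under a tenth of a second, so they contribute little. She should map lags against the activated region's mean, center the task and resting maps, and correlate them over shared voxels. She can then test the Fisher-transformed correlations across participants. Agreement would show that the pattern can arise without a traveling trigger. Results from different labs are mixed, which makes this check necessary.

Regressing out the global signal would not settle the matter, since individual network signals carry similar delays. Arrival and response timing also probably covary, so lag alone cannot separate them. Her caption should describe the lags as "most likely reflecting regional differences in hemodynamic response timing."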